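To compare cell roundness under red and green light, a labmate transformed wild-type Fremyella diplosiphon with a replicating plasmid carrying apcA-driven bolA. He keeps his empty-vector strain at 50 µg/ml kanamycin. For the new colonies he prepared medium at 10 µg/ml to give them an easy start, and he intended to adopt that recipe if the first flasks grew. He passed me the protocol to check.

Even 10 µg/ml is likely to kill this strain, probably because selection favors extra plasmid copies and thus excess BolA. Use 3.5 µg/ml as the probable ceiling, and keep a backup near 2. The first flasks cannot validate the recipe, since temporary growth is possible at around four times a sustainable dose. Subculture several times, pellet a sample each time, and reject any dose that leaves blue or pink supernatant from lysis. Selection this weak may be unreliable, so verify the plasmid and immunoblot for BolA against the control grown at the same dose.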